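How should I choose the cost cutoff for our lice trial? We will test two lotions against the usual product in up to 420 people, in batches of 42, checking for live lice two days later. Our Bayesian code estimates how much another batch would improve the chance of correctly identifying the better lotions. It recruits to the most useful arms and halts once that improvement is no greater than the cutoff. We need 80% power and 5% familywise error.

Best answer: The usual approach is to start reviewing after one batch and adjust the cutoff until the errors look acceptable. Its flaw is that dropping arms by expected loss adds false positives by itself, even if you always enrol 420 and never alter the final rule. Probably a lotion that shines by chance gets closed and carries that estimate into the verdict, although this explanation has not been tested.

Set the cutoff aside for now. Simulate one analysis at 420, and adjust the size or superiority margin unless you have 80% power with error below 5% and room to spare. Next allow dropping but no halting, with all products equally effective. Move the first review from 42 to 84, 126 and beyond, until no more than 5% of runs select any lotion. That is your key setting.

Now check power with a realistic benefit, logging the expected improvement and best decision at every review in both scenarios. Apply a grid of cutoffs to those logs and pick the highest that passes both requirements. Confirm it on 5,000 new runs, which gives a standard error of about 0.3 points near 5%.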